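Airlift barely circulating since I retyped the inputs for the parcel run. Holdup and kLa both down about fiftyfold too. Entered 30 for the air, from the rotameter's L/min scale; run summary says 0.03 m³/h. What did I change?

You changed the air flow units. The summary's 0.03 m³/h is 30 L/h, so your 30 L/min was read as litres per hour and the model is getting one sixtieth of the air. That fits the weak circulation and the roughly fiftyfold drop in holdup and kLa.

Enter 1,800 in that field, or switch its unit to L/min and keep 30. Confirm that the summary reads 1.8 m³/h, then rerun and let circulation settle before averaging. Holdup and kLa should return close to their earlier values.

Since you retyped the other inputs too, compare the old and new run summaries before launching, especially bubble diameter and viscosity. If you use M-Star, also set the third-law coupling exponent to 1, stability permitting, since the usual 0.5 makes parcels drive less circulation than individual bubbles.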